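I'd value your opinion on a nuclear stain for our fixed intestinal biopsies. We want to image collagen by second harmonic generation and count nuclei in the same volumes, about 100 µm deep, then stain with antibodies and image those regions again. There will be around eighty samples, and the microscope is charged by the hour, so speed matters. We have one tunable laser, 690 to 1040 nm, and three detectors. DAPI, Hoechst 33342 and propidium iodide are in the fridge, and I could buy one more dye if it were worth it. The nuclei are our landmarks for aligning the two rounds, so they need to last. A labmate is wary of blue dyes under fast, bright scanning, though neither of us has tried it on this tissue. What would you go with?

I'd use DAPI and excite at 780 to 800 nm, collecting nuclei and collagen in one pass. Check that you have a filter passing the second harmonic at 390 to 400 nm, and collect DAPI at about 430 to 490 nm.

Stain overnight at 1 to 2 µg/mL with 0.3% Triton, and start with 0.6 µm pixels, 1.5 µm steps and minimal averaging. Below saturation, fixed DAPI's bleaching can rise roughly in step with its signal, so brighter, shorter scans may cost little extra fading. That is uncertain for your wavelength and medium, so test your labmate's concern by repeating a stack five times on a spare biopsy. Modest fading won't hurt alignment, and you can add DAPI again with the secondary antibodies.

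If it fades badly or your optics block 400 nm, use propidium iodide after RNase at about 1000 to 1040 nm, with collagen at half that wavelength. That costs your red antibody channel, but you needn't buy anything.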